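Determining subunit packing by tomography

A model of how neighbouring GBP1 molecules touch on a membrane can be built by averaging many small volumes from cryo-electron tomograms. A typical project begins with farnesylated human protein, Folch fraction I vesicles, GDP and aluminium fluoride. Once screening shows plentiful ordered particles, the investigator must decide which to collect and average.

Such particles arise mostly when GBP1 buries its farnesyl groups in free discs and stacks, so averaging them would describe a soluble polymer. Remake the sample with brain polar lipid extract or Folch plus 25% cholesterol. Raising the negative charge with phosphatidylserine or PI(4,5)P2 will not recruit the protein. Experience differs among laboratories and evidence is slight, so first confirm that activation increases FRET from labelled GBP1 to labelled lipid. Then average only the fringes, about 28 nm thick, that follow a visible bilayer.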